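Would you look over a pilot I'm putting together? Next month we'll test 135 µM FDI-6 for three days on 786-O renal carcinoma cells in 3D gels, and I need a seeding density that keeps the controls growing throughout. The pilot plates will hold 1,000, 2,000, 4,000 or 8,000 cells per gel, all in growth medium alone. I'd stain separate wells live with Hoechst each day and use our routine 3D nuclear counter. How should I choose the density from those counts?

Your routine counter suits this pilot. Nuclear counting goes wrong in 786-O gels after three days of 135 µM FDI-6, when about half the cells have no nucleus visible by live Hoechst and drop out of the analysis. Your pilot wells contain only growth medium. Whether the compound acts on the nuclei or on the dye, it can do neither in these plates.

Here is how I would run it.

1. Prepare all four densities from one well-mixed suspension, keeping gel volume and concentration constant. Cast at least three wells per density for each of days zero, one, two and three.

2. Use the plate type, medium volume and feeding schedule intended for the main experiment. Define day zero as the time when you would normally begin dosing, and fill the outer wells with buffer to limit evaporation.

3. Each day, stain a fresh set of wells with your usual Hoechst protocol. Keep the staining time constant, and retire those wells after imaging.

4. Acquire the same number of fields over the same depth range in every well. Run the nuclear counter with its normal settings and take each nucleus as one cell.

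5. Average the replicate wells and plot the logarithm of the count against time. Steady exponential growth gives a straight line, while flattening toward day three shows that growth is slowing.

6. Over the straight portion, calculate doubling time as elapsed time × ln(2) / ln(final count / initial count). Also calculate the variation between day-three wells as their standard deviation divided by their mean.

Sparse gels tend to give noisy counts, and crowded ones tend to slow down early. Choose the lowest density that gives consistent replicates and is still growing steadily on day three, using the nuclear counts as they come.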